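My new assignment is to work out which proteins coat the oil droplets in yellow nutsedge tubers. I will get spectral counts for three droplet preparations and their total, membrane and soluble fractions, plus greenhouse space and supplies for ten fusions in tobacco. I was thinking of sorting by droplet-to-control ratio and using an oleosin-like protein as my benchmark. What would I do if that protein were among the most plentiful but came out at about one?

I should not hang everything on that benchmark. In Lobosphaera incisa, the major droplet protein is abundant and essentially unenriched, while other droplet proteins in the same preparation are clearly enriched. Its fusion still goes to droplets in tobacco pollen tubes. Sorting by ratio would bury it, and grading the isolation by it would waste usable material. That is one algal protein, and my tubers need not follow suit, but it is reason enough to look before cutting.

So I first need to see what the other markers do. Are the remaining expected droplet proteins enriched? Are plastid and cytosolic markers depleted? If so, I keep the preparation and base no threshold on the oleosin-like protein. If nothing separates, I ask for a new isolation. A lot of coat protein would not prove purification.

Then I need a way onto the shortlist that does not depend on enrichment. I will divide counts by protein length and normalize to each sample's total. Among proteins with at least two peptides and a presence in all three droplet preparations, being in the top 10% by abundance will be enough. It seems reasonable also to admit anything with over tenfold enrichment against any control, detection only in droplets, or lipid-related homology. Nitrogen-starvation induction is not part of this tuber project, and I would not insist on induction anyway. Nor will I insist on a hydrophobic anchor, which droplet proteins can lack.

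For the ten fusions, my initial bet is eight abundant proteins that are also enriched or coat-like, and two with only abundance behind them. Those two could fail, but so can scarce proteins with impressive ratios. Each must be checked against a neutral lipid stain before I list it, and important results need confirming in nutsedge, since tobacco may not reproduce native targeting.

If the other markers separate, the preparation stays and the oleosin-like protein gets one of the eight places.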